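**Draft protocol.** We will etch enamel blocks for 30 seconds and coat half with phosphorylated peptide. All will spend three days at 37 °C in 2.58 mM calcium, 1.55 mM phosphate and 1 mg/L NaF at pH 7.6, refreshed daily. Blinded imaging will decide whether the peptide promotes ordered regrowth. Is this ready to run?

**Comments.** The draft relies on strong driving conditions without a milder comparison. Useful yield often falls when a step is pushed too far. In subtractive DNA hybridization, extending the first pairing step can exhaust the strands needed next and leave no library.

Here the push is supersaturation. This buffer can leave both groups disordered despite fluoride and daily changes, probably because spontaneous precipitation overwhelms templating. You could reject an effective peptide, so revise as follows.

1. Use artificial saliva of recorded composition, keeping the buffer for comparison.
2. Add an unmodified-peptide control.
3. Refresh daily and sample at three and six days.
4. Reject the peptide only after checking crystal alignment in cross-section and hardness in the six-day saliva samples.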